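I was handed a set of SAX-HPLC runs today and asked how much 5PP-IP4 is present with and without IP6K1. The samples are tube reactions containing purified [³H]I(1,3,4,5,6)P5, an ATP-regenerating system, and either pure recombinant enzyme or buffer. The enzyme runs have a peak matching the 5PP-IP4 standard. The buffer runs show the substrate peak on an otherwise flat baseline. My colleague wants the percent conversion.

I will integrate the whole product peak and count it as 5PP-IP4. I would hesitate with labeled cell extracts, where an unidentified species can share that position and persist after complete IP6K loss, while an earlier IP5 peak rises. There I would need separate windows and a knockout correction. These tubes, however, contain one purified labeled substrate, and nothing appears at the product position without enzyme. No cellular metabolites are present to correct for. I will subtract ordinary counting background, divide product counts by total recovered counts, and multiply by 100.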